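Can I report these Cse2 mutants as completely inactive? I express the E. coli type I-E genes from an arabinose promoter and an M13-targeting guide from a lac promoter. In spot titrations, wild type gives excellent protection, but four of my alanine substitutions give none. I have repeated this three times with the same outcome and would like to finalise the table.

Not yet. Mutants that fail against M13 can still reject plasmids, presumably because repeated infection swamps partial defence. Grow yours with 1 mM each of IPTG and arabinose before making them competent. Electroporate about 10 ng of empty, target or seed-mismatch plasmid, using three independent batches plus wild-type and no-spacer controls. Compute log10(empty/target efficiency) and subtract the no-spacer result. Expect wild type near 2 and escape resembling empty. Any reproducible, target-specific decrease is activity. Report "undetectable" only if the confidence interval covers zero and excludes a modest effect, with threefold as a working suggestion.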